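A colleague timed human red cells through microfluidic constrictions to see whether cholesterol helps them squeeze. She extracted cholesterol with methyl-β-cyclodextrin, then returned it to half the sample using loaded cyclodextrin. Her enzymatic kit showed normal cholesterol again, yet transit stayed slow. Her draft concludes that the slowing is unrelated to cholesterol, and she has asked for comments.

The conclusion is premature. The kit measures amount, which can recover fully while the cholesterol-enriched domains at the cell rim remain missing. She needs to look at living cells.

She should repeat the untreated, depleted and repleted conditions with fresh blood from each donor. Label suspended cells with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, and attach to poly-L-lysine for four minutes. Change the medium, allow four minutes of spreading, and take confocal images immediately. A separate aliquot stained with BODIPY-sphingomyelin identifies the central domains.

The decisive step is counting rim and central domains separately on each cell face. Her rescue is complete only if content, domain number and the share at the rim all match untreated cells, within tolerances fixed beforehand from untreated replicates.

If the rims stay bare, she should write that content recovered but organization did not, leaving cholesterol's role open. That would not prove that rim domains govern transit, since evidence linking them to deformability is thin and correlative.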